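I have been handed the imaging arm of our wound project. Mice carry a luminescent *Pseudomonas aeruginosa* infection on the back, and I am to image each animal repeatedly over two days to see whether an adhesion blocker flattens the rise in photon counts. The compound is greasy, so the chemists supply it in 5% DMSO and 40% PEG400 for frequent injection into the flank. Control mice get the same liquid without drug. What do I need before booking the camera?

I need an inactive vehicle first. PEG400 inhibits *Pseudomonas* at this strength, and the mixture can lower bacterial burden even from a distant injection site. If it flattens the control curve, my drug has little left to prevent, and neither repeated imaging nor subtraction will recover that effect. I will try aqueous cyclodextrin, check growth and light output in culture, and pilot it against equal-volume saline in infected mice on the real schedule. I will accept it only if its shift is small beside the expected drug effect, and keep both controls.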